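Things that wash off are easily mistaken for things that break down. Take a water filter coated with thin mineral sheets and charged polymer. The fresh coating can peel when immersed, probably because contact with its support is poor. You might blame chemical decay, unless you noticed the film floating in the dish.

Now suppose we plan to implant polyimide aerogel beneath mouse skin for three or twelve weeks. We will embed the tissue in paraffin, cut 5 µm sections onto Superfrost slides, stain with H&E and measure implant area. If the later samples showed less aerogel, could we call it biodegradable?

Again we are immersing a thin layer, which may lift, and counting only what remains. Our slice stands in for the filter coating, and the slide for its support. Any detachment would overstate degradation, so we couldn't yet make that claim.

For polyimide, this is a suspicion. Its basis is that polyurea-crosslinked silica aerogel survives processing and sectioning, then readily drops off Superfrost, silane and poly-L-lysine early in staining. Egg albumin-coated glass keeps that material through H&E and coverslipping. So record implant size at retrieval, and try both albumin and Superfrost with sections from each time point and from unimplanted aerogel. Compare them before dewaxing and after coverslipping, and measure area only on a coating that loses nothing in between.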